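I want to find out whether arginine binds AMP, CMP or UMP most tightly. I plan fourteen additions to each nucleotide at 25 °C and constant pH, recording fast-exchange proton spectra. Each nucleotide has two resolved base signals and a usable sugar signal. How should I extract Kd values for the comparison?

You have several routes to the same number. Whenever an analysis commits to one route, its uncertainty omits how far the others would differ. Two standard pipelines for measuring a scarce transcript can suggest different links to cancer survival in identical patients, possibly because they assign its few reads differently.

Your pipelines are the protons, and different bases lack equivalent ones. Their apparent Kd values can differ enough to reverse the order, so you could mistake a choice of peak for base selectivity.

Fit every proton individually, then plot log Kd against its largest shift. Outliers often have small or almost linear responses, and a straight line cannot be ranked. Where the large, saturating shifts agree, compare shared Kd values, showing the individual spread. Where they clash, report each separately. Claim a preference only if it withstands deleting each proton in turn, and verify it independently if it matters, because shared fitting hasn't been validated for amino acid–nucleotide binding.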